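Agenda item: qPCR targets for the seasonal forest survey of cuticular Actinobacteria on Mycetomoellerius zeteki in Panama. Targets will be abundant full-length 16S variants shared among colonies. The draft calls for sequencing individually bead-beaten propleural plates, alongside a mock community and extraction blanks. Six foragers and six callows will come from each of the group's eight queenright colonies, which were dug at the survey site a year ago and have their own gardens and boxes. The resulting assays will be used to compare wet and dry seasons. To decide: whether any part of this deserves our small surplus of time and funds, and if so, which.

Sequencing these plates will tell you which 16S variants are abundant on ants that have spent a year in your boxes. The survey needs variants that are abundant on ants in the forest. To get from one to the other, the reads must represent the plate, the plates must represent the colonies, and the colonies must still represent the wild population.

The draft handles the first two steps well. Dissecting the propleural plates limits gut contamination, bead-beating deals with tough actinobacterial walls, and the mock community and blanks will expose processing bias and reagent contaminants. Twelve ants per colony, split between callows and foragers, cover individual and age differences well enough to find abundant variants. More ants or deeper sequencing would mostly add rare ones that you would not target.

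The last step rests only on where the colonies were dug. Their workers have probably been replaced since then, under steadier humidity, on supplied substrate and away from forest soil. Transmission among nestmates may well have preserved the main Pseudonocardia strains, but it would not necessarily preserve their relative abundance or retain Actinobacteria picked up from the environment. Separate gardens and boxes limit exchange, yet common husbandry could favour the same variants in all eight, so being shared does not establish that a variant matters in the forest.

That risk is costly because qPCR finds only what its primers match. A variant that flourishes in the wet season but faded in captivity would have no assay, and the survey could report little seasonal change with every control behaving perfectly.

Spend the surplus on sequencing plates from ants preserved at collection from several wild nests at the survey site, using the same workflow, before ordering primers. Include both seasons if the calendar allows. If the captive variants also dominate those ants, keep the planned targets. If they do not, choose the targets from the field sequences.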